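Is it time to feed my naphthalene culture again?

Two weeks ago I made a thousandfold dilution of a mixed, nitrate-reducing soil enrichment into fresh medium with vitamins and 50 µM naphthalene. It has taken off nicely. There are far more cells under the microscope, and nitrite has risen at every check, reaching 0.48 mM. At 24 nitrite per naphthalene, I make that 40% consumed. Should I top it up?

Measure naphthalene directly before adding more, and assume for now that nearly all remains. After heavy dilution, nondegraders can grow first and make that much nitrite, apparently from additives such as vitamins. Degradation may begin only as nitrite accumulation slows, so dividing by 24 is unreliable. Follow naphthalene, nitrate and nitrite in replicates, with uninoculated, naphthalene-free and vitamin-free controls. Similar nitrite without naphthalene points to other donors. This pattern rests on limited evidence with benzene, so let your controls decide, and feed only after confirming loss.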